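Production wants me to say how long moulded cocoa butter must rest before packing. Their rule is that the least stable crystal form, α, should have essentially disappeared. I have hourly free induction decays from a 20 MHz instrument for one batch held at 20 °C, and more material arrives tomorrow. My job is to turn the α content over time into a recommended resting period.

Fitting one function per phase lets β/β′ signal masquerade as α, which could make resting look endless. Tomorrow I will append CPMG echoes to each FID and fit non-negative amplitudes of fixed distributions. I will confine α Gaussians, exp[−½(t/T)²], to 11–13 µs. For β/β′ I will pool damped sincs (0.145–0.190 rad/µs, damping fixed using tempered butter) with 17–45 µs exponentials. Slower exponentials will represent semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). A few percent of false α may persist, so I will confirm by diffraction the time where α's share levels off.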